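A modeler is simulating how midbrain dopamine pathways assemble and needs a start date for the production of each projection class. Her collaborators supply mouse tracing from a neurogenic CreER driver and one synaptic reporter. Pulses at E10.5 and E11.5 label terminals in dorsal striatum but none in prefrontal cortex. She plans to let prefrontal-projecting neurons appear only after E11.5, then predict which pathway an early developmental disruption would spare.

Her prediction rests on a zero, so consider how that zero arises. Let T(t) be the number of prefrontal-projecting neurons tagged on day t, b their terminal brightness per cell, and L the detection limit. Terminals are seen when b × T(t) exceeds L. An empty cortex therefore gives

T(t) ≤ L / b.

As b approaches zero, this bound permits any number of tagged neurons. A reporter that is weak in this class would erase its early members in every mouse, and the model would wrongly predict their survival.

She thus needs evidence about b before fixing the date. Her collaborators should locate the class's peak tagging time using a broad, directly Cre-dependent nuclear reporter combined with retrograde labeling, then test the synaptic reporter at that time. If cortex remains empty, the early zeros must enter the model as missing data.

They should also change b by repeating both early pulses, at the same dose, with a reporter at another locus. Prefrontal axons traceable to tagged dopamine neurons would overturn the late start. Until then, she should simulate both early and late onsets.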